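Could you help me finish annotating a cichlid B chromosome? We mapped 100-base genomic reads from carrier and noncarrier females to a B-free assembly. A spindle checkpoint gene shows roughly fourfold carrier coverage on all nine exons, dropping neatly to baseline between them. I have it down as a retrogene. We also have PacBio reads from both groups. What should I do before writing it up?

Hold off on that label. Complete copies give the same profile when their introns have diverged too far for short reads to align, even with neat boundaries.

First map both groups' PacBio reads with a genomic aligner. Carrier excess across the whole gene, with variants concentrated in introns, indicates complete duplicates. That alignment can miss real retrocopies, so separately run candidate reads, including clipped and unmapped ones, through splice-aware GMAP. Reads joining exons directly support your retrogene. If neither pattern appears, report amplified exons and leave the structure open.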